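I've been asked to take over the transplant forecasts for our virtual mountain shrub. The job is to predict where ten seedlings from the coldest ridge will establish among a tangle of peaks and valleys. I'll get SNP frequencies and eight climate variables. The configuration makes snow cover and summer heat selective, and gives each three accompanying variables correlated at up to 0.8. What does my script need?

Above all, it needs a loop over variables. Drivers fitted together with their proxies give weaker establishment predictions in rugged simulated terrain, whatever the mechanism turns out to be.

So I'll run eight single-variable latent factor mixed models and collect their coefficients as columns of B. With L SNPs and a ridge-to-site difference d, scaled like my predictors, the geometric offset is dᵀBᵀBd/L.

I couldn't promise this advantage for wild shrubs, or without snow and heat in the table. Both are there, so I'll fit separately and rank from lowest offset upward.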